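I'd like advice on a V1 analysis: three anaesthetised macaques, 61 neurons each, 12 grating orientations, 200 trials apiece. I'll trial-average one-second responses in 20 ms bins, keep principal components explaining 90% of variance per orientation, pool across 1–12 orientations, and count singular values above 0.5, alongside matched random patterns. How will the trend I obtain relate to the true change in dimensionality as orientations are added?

Each orientation gives you 50 time points in a 61-neuron space. Averaging 200 trials reduces the noise about fourteenfold, and PCA extracts the main patterns through which the mean response moves. When you pool those patterns, the singular value threshold counts directions that are appreciably distinct, so similar patterns add little and new ones raise the count. The matched random sets show how quickly the count would grow with only chance overlap, including the flattening imposed by having 61 neurons.

Could the 90% cutoff create the trend? Choosing 80% or 95% would keep fewer or more patterns per orientation, changing the height and steepness of the curve. However, the same rule applies at every step, and the random sets contain the same numbers of patterns. To mislead you about the overall trend, the discarded tenth of the variance would have to hold most of what distinguishes orientations. In V1 the opposite is expected, because changing orientation changes which neurons respond most strongly, and that appears in the leading components.

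Your trend should therefore follow the real growth in the dimensionality of the dominant responses, although the exact counts and small increments depend on your thresholds. Expect a rise that slows as orientations are added and lies below the random curve, because similar orientations recruit overlapping patterns. Average over orders of addition and show each animal separately.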